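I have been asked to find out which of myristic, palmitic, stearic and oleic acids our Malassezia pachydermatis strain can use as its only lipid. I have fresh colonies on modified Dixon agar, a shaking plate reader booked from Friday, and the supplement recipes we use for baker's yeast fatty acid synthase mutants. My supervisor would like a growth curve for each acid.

My first decision is what to dissolve the acids in. Those recipes use Brij-58, in which starved Malassezia fails to grow even with 1 mM palmitic or oleic acid. I would be calling usable acids unusable, and using less Brij would not help. I will use Tergitol NP-40, checking that the bottle is not Nonidet P-40. At 1% it permits growth on both acids without being food itself.

On Tuesday I will suspend colonies in plain water and start shaking 5 million cells per ml at 33°C in minimal medium lacking lipid and detergent. On Friday I will warm and filter 10 mM stocks in 10% Tergitol, then dilute stocks and cells tenfold into minimal medium, at 150 µl per well. I need hourly OD600 for 72 hours, cell-free blanks for every acid, and a microscope check for aggregates.

I expect clear Tergitol-only wells, similar growth on palmitic and oleic acids, modest growth on stearic and little on myristic. The Brij evidence is thinner for this species, so spare wells will get each carrier with and without palmitic acid.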